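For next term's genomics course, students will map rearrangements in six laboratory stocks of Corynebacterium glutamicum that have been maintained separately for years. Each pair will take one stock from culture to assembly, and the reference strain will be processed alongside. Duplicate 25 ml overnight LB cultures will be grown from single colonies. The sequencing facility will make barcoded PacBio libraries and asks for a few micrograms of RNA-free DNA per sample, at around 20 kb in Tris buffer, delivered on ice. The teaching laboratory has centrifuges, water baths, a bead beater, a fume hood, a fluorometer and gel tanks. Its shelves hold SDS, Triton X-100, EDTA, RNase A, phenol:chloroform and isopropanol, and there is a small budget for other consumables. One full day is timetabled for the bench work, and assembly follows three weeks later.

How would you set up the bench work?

The shelves are stocked for a detergent and phenol extraction, which works on E. coli because its thin wall gives way once the membranes dissolve. Corynebacterium has peptidoglycan bonded to arabinogalactan beneath a layer of mycolic acids, and I would expect most cells to survive SDS or Triton alone. The main risk is that students follow every step correctly and finish their only day with almost no DNA.

The bead beater would open the cells, but it could easily shear the DNA below 20 kb, especially in inexperienced hands. That would cost you the reads spanning insertion sequences and rRNA operons, where rearrangements are likely to occur. Weakening the wall enzymatically is safer, although this species responds slowly to lysozyme and I cannot be sure all six stocks will behave alike.

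Biomass is not a concern, since 25 ml of overnight culture should contain many times the DNA required. RNase A followed by extraction and precipitation should deal with RNA. Single colonies could miss variation within a stock, but duplicates give some indication of that, and the reference will expose discrepancies with the expected sequence that are common to all samples.

I would spend the budget on lysozyme and rehearse the extraction once on the reference strain before term, while there is time to lengthen the digestion. On the day, resuspend the pellets in Tris, EDTA and 1.2% Triton with 20 mg/ml lysozyme and RNase A, and incubate at 37°C for two hours. Add SDS to 1–2% and hold at 60°C for about half an hour, until viscous. Extract twice with phenol:chloroform in the hood, mixing by inversion, then precipitate with salt and isopropanol, wash in 70% ethanol and dissolve gently in Tris. Finish with the fluorometer and a gel, and send samples on ice that contain a few micrograms running mostly at or above 20 kb.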